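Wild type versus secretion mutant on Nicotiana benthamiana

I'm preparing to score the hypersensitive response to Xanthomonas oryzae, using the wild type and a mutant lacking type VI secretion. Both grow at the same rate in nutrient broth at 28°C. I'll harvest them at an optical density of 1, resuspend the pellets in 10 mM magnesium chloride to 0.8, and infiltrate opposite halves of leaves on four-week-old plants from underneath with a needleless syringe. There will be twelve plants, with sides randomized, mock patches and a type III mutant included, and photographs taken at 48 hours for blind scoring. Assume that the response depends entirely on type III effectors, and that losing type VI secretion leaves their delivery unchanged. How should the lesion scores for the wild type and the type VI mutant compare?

A misleading outcome here would be a consistent difference between leaf halves, despite clean mock patches and a silent type III mutant. Those controls establish that injury and buffer do not cause the lesions and that type III secretion is required. They cannot show that the two test strains arrived in equal living numbers.

Working backwards therefore leads to the inoculum. Optical density measures scattering, and a mutant with altered clumping or polysaccharide production could give a different viable count at the same reading. However, the strains grow alike, are harvested at the same density and are resuspended identically. An optical density of 0.8 represents roughly several hundred million cells per millilitre, normally well above the threshold for confluent collapse. A severalfold shortfall or more would probably be needed to change the score, and nothing given suggests one.

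The next possibility is that the mutant fares worse inside the leaf, which broth growth would not reveal. Type VI secretion often helps against competing bacteria, but each strain is infiltrated separately and vastly outnumbers any residents. At this dose, the response is triggered by the introduced cells and needs little multiplication. With effector delivery unchanged, a modest fitness difference has little opportunity to matter. The strong dose could also conceal a small difference in elicitation, but under the stated assumption there is none to conceal.

The wild type and the type VI mutant should therefore give essentially the same lesion scores at 48 hours, with comparable collapse and necrosis in the infiltrated areas and only unsystematic differences between paired halves. The mock and type III mutant patches should show no hypersensitive response. That outcome would correctly indicate that type VI secretion is dispensable for the response under these conditions.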